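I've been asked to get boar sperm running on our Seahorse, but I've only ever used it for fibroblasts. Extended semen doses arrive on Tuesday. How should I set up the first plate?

Use the first plate to find your cell density and FCCP dose. The main change from fibroblasts is that sperm swim, so they are usually stuck down. These starting points assume 96 wells.

1. On Monday, hydrate the cartridge and coat the wells with 0.5 mg/mL concanavalin A, then rinse and dry.
2. Prepare bicarbonate-free Tyrode's with 5 mM glucose, 1 mM pyruvate, 10 mM lactate and 5 mM HEPES, pH 7.4. Omit BSA during attachment.
3. Store the doses at 17°C, never in the fridge, and check motility in a warmed aliquot.
4. Wash off the extender at room temperature, about 600 g for five minutes, then resuspend and count.
5. Load 0.5, 1 and 2 million sperm per well in 50 µL, keeping coated blanks. Spin at 300 g for two minutes without braking, gently top up to 180 µL, and warm for 20 minutes at 37°C without CO2.
6. Inject oligomycin (1 µM final), FCCP (0.25, 0.5, 1 or 2 µM), then rotenone and antimycin A (0.5 µM each). Omit oligomycin from some wells, since it can blunt the FCCP response.

Inspect the wells before and after, and keep the lowest density giving a steady signal well above background. If sperm detach, try Cell-Tak. Failing that, try them free-swimming at a higher load, since only about 1% will be in the measuring chamber. About 8 million per 200 µL works for mouse sperm on the XFp but may not for boar, so titrate and check that oxygen recovers between readings. Doses usually keep for at least three days, so save some for a Wednesday repeat.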